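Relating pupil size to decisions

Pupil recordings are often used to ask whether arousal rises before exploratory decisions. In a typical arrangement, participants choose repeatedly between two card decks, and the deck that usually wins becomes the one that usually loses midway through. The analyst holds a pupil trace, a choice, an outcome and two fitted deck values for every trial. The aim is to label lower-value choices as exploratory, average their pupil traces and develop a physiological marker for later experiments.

A marker can be no better than the labels used to build it. After the reversal, most lower-value choices are returns to the previously preferred deck. Some are exploratory and others are habitual, so the resulting marker may partly track habit. Discarding trials until the fitted values cross leaves this mixture intact, since a practised preference can survive value relearning by dozens of trials.

Settle the behavioural analysis before averaging any pupil data.

First, establish each participant's preferred deck from the first phase and call it old. Use the values, Q, held before each choice.

Second, divide post-reversal lower-value choices into two classes. Report old-deck choices as a share of trials with Q(old) < Q(new), and new-deck choices as a share of trials with Q(new) < Q(old), stating both trial counts. The former class is ambiguous. The latter opposes habit, but is small and may contain quick relearning.

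Third, form another class from lower-value choices made after performance levels off but before reversal. These are cleaner examples of exploration, because they depart from both value and habit.

Fourth, model the full session. Give each deck a choice trace, initially zero, updated as H ← H + η(c − H), where c is 1 for the selected deck and 0 for the other. Fit P(old) = logistic(βΔQ + κΔH), subtracting new from old. Leave η free, as a previous-choice term cannot capture slow habit. Small β indicates randomness and large κ indicates habit. For group comparisons, cross-validate hierarchical models that vary β, κ or learning rates.

Fifth, because these steps are not an established correction, apply them to artificial participants on the same schedule, varying habit alone and then randomness alone. If the cases are indistinguishable, describe the marker as one of "lower-value choice" and offer both accounts.

Finally, average the pupil traces separately by class, against higher-value choices from the same phase. A signal found only on returns to the old deck should not be adopted as a marker of exploration.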